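To count the macrophages on the inner surface of an embryonic mouse brain, you cut sections and stain them. But these cells face an open cavity, with nothing around to hold them, and processing shifts them. Your count comes out low, and cells that were anchored seem to be adrift.

An enzyme chemist has a related difficulty. She binds enzyme to mineral particles through a peptide, crosslinks it mildly, and finds it secure against washing. A releasing solution can still remove it, and the particles lose activity without the enzyme being destroyed. In both fields, a hold that suffices at one stage fails at the next.

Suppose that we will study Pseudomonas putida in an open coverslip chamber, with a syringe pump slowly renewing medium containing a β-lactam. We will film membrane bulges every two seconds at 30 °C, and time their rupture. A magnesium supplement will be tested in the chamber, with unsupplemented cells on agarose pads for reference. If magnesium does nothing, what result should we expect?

You may want to say equal lifetimes. Yet only one set of delicate attachments has to withstand a current, and whatever comes unstuck may stop behaving as it did. Read bulge for macrophage, bacterium for cavity wall, and pumping for processing.

Those examples suggest losses, but here we need a particular fact. In E. coli, bulges detached by flow stop growing and remain intact, which probably helps make perfused lifetimes longer. For this organism and chamber, that is a suspicion: useless magnesium could appear protective.

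Gluing things down could alter the growth we are studying, so test the suspicion directly. Pump unsupplemented medium through the same chamber, with the same rate, drug and switch, and compare magnesium with that. Give detachment its own column, report the fraction in each group, and present lifetimes with and without those bulges.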